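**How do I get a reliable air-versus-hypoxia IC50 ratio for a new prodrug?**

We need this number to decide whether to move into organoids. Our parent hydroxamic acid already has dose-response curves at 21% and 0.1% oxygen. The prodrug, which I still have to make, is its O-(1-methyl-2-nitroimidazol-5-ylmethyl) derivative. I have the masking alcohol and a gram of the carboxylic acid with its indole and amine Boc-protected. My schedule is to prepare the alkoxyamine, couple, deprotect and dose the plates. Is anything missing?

**Accepted answer**

A ratio from a rushed batch could mostly reflect impurities, and your schedule may not deliver a usable batch at all. The alkoxyamine you intend to make is unstable, and there is no assurance that cold storage or immediate coupling will help enough. The most important change is to make the protected hydroxamic acid and then alkylate it. With your other nitrogens blocked, the desired O-alkyl product forms well.

1. Stir the acid with carbonyldiimidazole (1.5 equivalents) in dry THF for an hour at room temperature. Add hydroxylamine hydrochloride (2 equivalents) and continue for 18 hours. Budget for 50–65%.

2. Convert your alcohol to the chloride. It is a potent alkylator, so avoid all contact and use a hood.

3. On a small portion, deprotonate the hydroxamic acid with NaH in dry DMF at −5 °C for 20 minutes. Add the chloride, let the flask reach room temperature, and stir for 18 hours. Begin with 1.0–1.1 equivalents of each reagent, anticipating 70–85%. NaH/DMF can undergo thermal runaway, so never heat it or run large batches.

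4. Look for a gain of 139 Da by LC-MS. A gain of 278 Da means double alkylation, so cut back the base and chloride.

5. Deprotect for about an hour with TFA and triisopropylsilane in dichloromethane, then purify by reversed-phase HPLC. Expect to lose nearly half, leaving roughly 20–30% overall. These estimates rest on one cinnamic scaffold, so let your pilot guide you.

6. Establish O-attachment from the methylene carbon shift and the loss of the ferric chloride color. The N-isomer has the same mass.

7. Check for parent drug by HPLC before dosing. Traces lower the IC50 in air and shrink your ratio.

Then run prodrug, parent and vehicle together at both oxygen levels, with matched exposure times and independent repeats. Divide the IC50 in air by the hypoxic IC50, and compare that with the parent's own ratio.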